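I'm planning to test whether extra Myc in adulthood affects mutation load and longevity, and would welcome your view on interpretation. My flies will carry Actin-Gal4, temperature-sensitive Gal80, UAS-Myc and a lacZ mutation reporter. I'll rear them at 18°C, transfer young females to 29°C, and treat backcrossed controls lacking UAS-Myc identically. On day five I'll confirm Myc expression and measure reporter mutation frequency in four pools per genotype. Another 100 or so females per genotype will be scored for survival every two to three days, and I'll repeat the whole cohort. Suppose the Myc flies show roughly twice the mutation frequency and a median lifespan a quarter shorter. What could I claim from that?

Let's draw Myc on the left with two arrows, one to mutations and one to survival, and see whether either could be misleading.

First, we're relying on a temperature switch. Living at 29°C shortens lifespan and may raise the mutation rate, but our backcrossed controls get the same heat, Gal4 and Gal80, so those alone can't explain the difference. Gal80 could leak during development, though it generally represses well at 18°C, and a slight leak is unlikely to rival full induction. Measuring unshifted flies would confirm the timing.

Second, Myc promotes growth and endoreplication, so could we simply be recovering more reporter DNA? Mutation frequency is mutants divided by total reporter copies recovered, so extra copies don't in themselves raise it. A change in tissue composition could, but doubling the frequency in five days would need a large shift towards a much more mutated tissue, which seems unlikely. Sampling that early should also precede most deaths, so we aren't comparing selected survivors.

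Third, we might be tempted to draw an arrow from mutations to survival. Here we have to stop, because Myc also alters ribosome production, metabolism, cell death and gut homeostasis. Any of these could plausibly cost a quarter of the lifespan, and our design doesn't separate them from mutation. That limits the mechanism we can claim, but leaves both measured effects intact.

So, if the repeat cohort agrees, we can claim what we set out to test: ubiquitous Myc overexpression induced in adult females roughly doubles reporter mutation frequency by day five and shortens median lifespan by about a quarter at 29°C. We would leave open whether the mutations cause the earlier deaths, and whether those deaths represent faster normal ageing.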